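A protein spectroscopist naturally assumes that a concentrated sample gives the fullest nuclear magnetic resonance spectrum. But if the protein clumps, signals from its rigid core broaden away, and a folded molecule looks unfolded. Dilution with mild detergent can bring them back. In general, crowding a material can move it into a form that the measurement misses.

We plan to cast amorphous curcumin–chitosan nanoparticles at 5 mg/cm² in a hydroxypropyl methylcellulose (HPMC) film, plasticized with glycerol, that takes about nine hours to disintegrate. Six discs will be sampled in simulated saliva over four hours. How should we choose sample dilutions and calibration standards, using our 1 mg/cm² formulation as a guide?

That choice depends on how a poorly soluble substance behaves when crowded, and such substances can become less available as more is added. Match the parts:

- The concentrated protein corresponds to the heavily loaded film.
- The clumps correspond to drug that probably precipitates inside the lingering gel.
- The missing peaks correspond to curcumin that never reaches the sample.

Standards based on the lighter film could therefore sit above the samples, and dilution could bury what signal remains. The match is loose, since here delivery itself fails and the remedy lies in the matrix.

Fivefold loading can release less than half the mass, so equal mass is no safe minimum. Plan for a few percent release, and calculate concentration as measured payload per area × area × fraction released ÷ medium volume. Include standards below that value, assay the first samples nearly undiluted, and run a 1 mg/cm² control. If release collapses, switch to faster-disintegrating hydroxypropyl starch. Replacing glycerol with propylene glycol won't restore it.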